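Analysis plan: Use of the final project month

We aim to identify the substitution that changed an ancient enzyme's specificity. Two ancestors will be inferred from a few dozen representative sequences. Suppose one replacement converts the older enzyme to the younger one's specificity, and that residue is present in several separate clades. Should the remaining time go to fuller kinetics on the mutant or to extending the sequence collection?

A branch's substitutions are inferred from sampled descendants, so kinetics cannot date them. In flowering-plant salicylic acid methyltransferases, a function-switching substitution leaves its branch under denser sampling, probably because sparse sampling merges independent gains. Our family may share that risk.

We will therefore extend the collection to all available homologs, rerun the pipeline unchanged, read both nodes' posterior probabilities and count origins. We will also try the original set, random subsets and another tree or model. Only a stable, single origin on that branch will earn "likely historical cause." Otherwise we will report "sufficient."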